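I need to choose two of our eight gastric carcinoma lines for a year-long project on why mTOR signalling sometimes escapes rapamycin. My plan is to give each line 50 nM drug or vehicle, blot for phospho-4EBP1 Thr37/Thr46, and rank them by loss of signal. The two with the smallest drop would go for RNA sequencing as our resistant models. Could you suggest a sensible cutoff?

No cutoff on that band alone is safe, because it combines singly and doubly phosphorylated 4EBP1. At a high dose in MKN45 gastric cells, rapamycin increases the former while depleting the latter. At 50 nM across your panel, that split is possible but should not be presumed. Cancellation might send a responsive line to the top of your resistance ranking.

First, and most importantly, probe all eight lysate pairs for RPS6 pSer235/pSer236, 4EBP1 pSer65/pThr70 and the total proteins. Loss of phosphorylation there means rapamycin acted. Where nothing drops, check the dosing and confirm that the same drug stock works in a responsive line.

Then resolve Thr37/Thr46 in your shortlisted lines. After six passages in light or Lys+8/Arg+10 medium, give vehicle and drug respectively. Combine equal protein, digest with trypsin, capture with your antibody on beads and run MALDI. Take separate heavy/light ratios for the two forms, 80 Da apart, and measure total 4EBP1 on other beads.

Sequence only lines that retain both the double form and phosphorylation at the other sites under active drug.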